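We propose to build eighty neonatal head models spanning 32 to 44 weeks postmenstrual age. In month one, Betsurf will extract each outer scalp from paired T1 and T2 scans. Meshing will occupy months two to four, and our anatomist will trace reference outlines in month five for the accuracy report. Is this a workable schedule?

The schedule commits you to a two-input fit long before anyone tests it. Extra data can degrade an estimate when they define the target less sharply than the data already in hand. Here the weaker witness is T2, whose poorer scalp contrast probably displaces an edge that T1 locates well. You could spend three months meshing distorted heads and then have to repeat the work.

Adding T2 can make Betsurf's 95th-percentile scalp error about two and a half times larger, and the disadvantage spans your whole age range. Its size may differ on your scanner, so move the tracing to month one, covering about three infants at each of four ages. Make automatic T1 thresholding the default, since it tends to match T1-only Betsurf on average with far smaller extremes. Score both by mean, 95th-percentile and maximum distance from the tracings, and begin meshing only once you have chosen between them.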